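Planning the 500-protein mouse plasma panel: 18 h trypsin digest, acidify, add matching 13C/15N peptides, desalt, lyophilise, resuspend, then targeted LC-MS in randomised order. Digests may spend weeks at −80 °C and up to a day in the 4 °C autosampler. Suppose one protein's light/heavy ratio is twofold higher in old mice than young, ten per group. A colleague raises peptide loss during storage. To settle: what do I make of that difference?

The obvious reading is that old mice have about twice as much of this protein in their plasma, since every sample receives the same amount of heavy standard.

Could storage loss produce that? Peptides can stick to tubes, oxidise or degrade, but the heavy peptides go in before desalting, drying and storage. From then on, light and heavy forms share a tube and behave essentially identically. Losing half of one means losing half of the other, which leaves the ratio unchanged. Severe loss would give weak, noisy peaks, but weeks at −80 °C and a day at 4 °C are mild conditions for acidified digests. Randomised injection also keeps autosampler time from tracking age.

Storage loss therefore does not explain the difference. I will report it as roughly twofold higher plasma abundance in old mice, as measured by that protein's target peptides, with a confidence interval from the ten animals per group and a false discovery rate adjustment across the 500 proteins. The storage plan can stay as it is.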